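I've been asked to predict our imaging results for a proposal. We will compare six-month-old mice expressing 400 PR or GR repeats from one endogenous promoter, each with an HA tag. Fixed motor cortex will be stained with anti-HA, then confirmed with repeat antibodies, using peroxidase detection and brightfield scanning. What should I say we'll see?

Lipofuscin autofluorescence is irrelevant in brightfield. What bothers me is "confirmed", because the second method has the same prerequisite as the first, and anything that defeats one may defeat both. I remember that yeast can change shape beside a killer strain while clearing, death staining and colony counts all record nothing, since each looks only for inhibition or death. Our antibodies all need enough exposed epitope in a section, so we could mistake two blanks for no protein.

I'd have guessed nuclear polyPR from the short, overexpressed constructs, but that doesn't carry over to long knock-ins. I should predict cytoplasmic neuronal polyGR, and PR sections probably resembling wild type with either antibody, though that expectation comes from immunofluorescence and peroxidase amplification might do better. An unrecognized conformation might explain it, though lower abundance isn't excluded.

I'll therefore budget for unfixed cortex, quantitative RT-PCR on shared sequence outside the repeat, and a polyPR sandwich immunoassay on lysate made with 2% SDS and compared with wild type. Those will be our tests of expression, and I'll promise localization only where staining exceeds background.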